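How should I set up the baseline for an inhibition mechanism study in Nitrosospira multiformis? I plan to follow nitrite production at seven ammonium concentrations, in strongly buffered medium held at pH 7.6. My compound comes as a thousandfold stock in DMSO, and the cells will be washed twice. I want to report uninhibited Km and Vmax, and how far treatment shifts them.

**Best answer:** Most people would worry about acidification reducing free ammonia, but your fixed pH deals with that.

Look instead at what arrives with the compound. When a control contains something that acts like the treatment, the gap between them understates the departure from normal. Immunologists meet this with cells in collagen: a supposedly even spread of attractant can still produce outward drift, possibly because the gel binds some, and subtracting that drift understates directed migration. Your solvent-only cells could similarly be partly inhibited, making normal capacity and the total loss look too small.

Your dilution gives 0.1% DMSO, which can lower apparent Km and Vmax by a tenth to a third with no growth defect. Nobody knows why. Your organism seems more affected than Nitrosomonas europaea, but labs get mixed results, so measure it.

Dissolve the compound directly in medium if possible. Otherwise keep DMSO minimal and equal across doses, and run solvent-only and solvent-free curves to saturation from four independent cultures. Report the solvent-free constants as uninhibited, with the solvent's effect listed separately.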